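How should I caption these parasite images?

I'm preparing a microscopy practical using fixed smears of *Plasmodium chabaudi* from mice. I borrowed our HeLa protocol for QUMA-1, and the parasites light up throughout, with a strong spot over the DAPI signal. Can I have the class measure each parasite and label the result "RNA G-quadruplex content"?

That spot overlapping DAPI could be DNA. In fixed *P. falciparum*, unlike HeLa, much QUMA-1 fluorescence appears nuclear and DNase-sensitive, with only part responding to RNase, so whole-parasite measurements exaggerate RNA. Evidence is scant, and your similarly A/T-rich species needs its own check. Pretreat three permeabilised smears for an hour at 37°C with buffer, DNase (about 0.12 U/µl), or RNases A and T1. Stain them and compare like stages. Whatever vanishes with RNase yet withstands DNase is candidate RNA quadruplex signal. If you skip this, write "dye fluorescence, probably including DNA".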